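An arena assay is meant to show whether a bait's ingredients attract fruit flies. Yet flies also favour plain agar over water, for reasons unknown, so a bait can beat a water blank merely by being a lasting droplet. Whenever a control omits the whole package, its contents get credit for the packaging.

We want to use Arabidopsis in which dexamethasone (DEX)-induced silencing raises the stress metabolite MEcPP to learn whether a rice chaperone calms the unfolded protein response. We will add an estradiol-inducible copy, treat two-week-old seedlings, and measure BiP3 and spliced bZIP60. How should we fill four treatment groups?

The chaperone also comes in a package, because it never appears without its inducer.

| Fly arena | Seedlings |
|---|---|
| Bait ingredients | Chaperone |
| Droplet itself | Estradiol |
| Water blank | DEX without estradiol |
| Agar blank | Parental line given both inducers |

The analogy cannot give the direction, but limited evidence does. Estradiol can lower both markers in plants with no estradiol-inducible construct, even while silencing and MEcPP are unchanged. A useless chaperone could therefore look protective.

Put the parental silencing line in the first experiment, ahead of unstressed baselines. Give DEX to both parent and chaperone line, and split each between estradiol and its vehicle, matching dose and timing. On a log2 scale, subtract the parent's estradiol response from the chaperone line's, and credit the chaperone only with what remains.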